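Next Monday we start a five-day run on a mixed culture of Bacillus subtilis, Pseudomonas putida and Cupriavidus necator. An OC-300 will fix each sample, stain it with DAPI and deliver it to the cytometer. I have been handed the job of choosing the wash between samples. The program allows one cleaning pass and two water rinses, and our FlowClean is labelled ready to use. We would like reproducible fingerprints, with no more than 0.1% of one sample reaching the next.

Only two rinses separate a cleaner containing protease and detergent from cells incubating in the same chambers. Some droplets probably remain. Under these conditions, both neat and 10% FlowClean can change DAPI fingerprints in ways I might read as community change. Using it neat would not even buy a cleaner path, since it removes cells little better than water.

I will start at 1%, adding 5 mL FlowClean to 495 mL ultrapure water. After every measurement, this goes through all sample-contacting ports, chambers and tubing, the syringe and the connection to the cytometer. Two ultrapure water rinses follow along that route.

I also need to tell the group that 0.1% is out of reach for this wash. About 1–4% is realistic, and some species may benefit very little.

Before Monday, I will take each species at working density and alternate it with ultrapure water through the full staining program for about ten pairs. Percent carryover is 100 × blank cell concentration / preceding sample cell concentration.

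Clean blanks do not prove that cells are unharmed, so I will also compare DAPI versus forward-scatter plots with those from water-only washing and manual preparation. I will keep the weakest solution that gets carryover near its minimum while leaving patterns within replicate variation.

For stability checks I need a pre-fixed reference, because live cells drift in buffer. Long stirring can still break up fixed clumps, raising counts and lowering scatter. I will start the system three to four hours early to let counts settle.

During the run, I will flag any population at just a few percent of its concentration in the preceding sample as possible carryover.

The evidence for 1% covers few organisms, and weaker solutions or extra rinses remain untested, so my checks matter. The cytometer keeps its regular maintenance cleaning.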